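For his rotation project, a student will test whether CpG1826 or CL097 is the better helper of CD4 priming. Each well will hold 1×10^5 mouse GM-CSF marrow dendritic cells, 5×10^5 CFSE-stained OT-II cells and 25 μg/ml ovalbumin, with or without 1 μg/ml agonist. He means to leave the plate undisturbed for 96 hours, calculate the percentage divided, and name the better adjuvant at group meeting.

He should run each condition with 40 μM L-NMMA, 10 μM indomethacin, both and solvent only, and name a winner only after testing in mice. As designed, his agonist wells will show almost no division. Both compounds are suppressive in this culture, although CpG enhances expansion in vivo.

The drugs inhibit nitric oxide synthase and cyclooxygenase respectively, and together they bring back far more division than either does singly. He should not tell the meeting that this proves two pathways are responsible. That is probable, but an inadequate L-NMMA dose has not been excluded.

At 96 hours he should collect live counts, nitrite and prostaglandin E2 alongside CFSE. His slides should show all arms, each against its matching antigen-only wells, which also respond to the drugs.

Even a well-rescued plate can put adjuvants in the wrong order. He should therefore immunise recipients of OT-II cells with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, omit the drugs, and let day-eleven spleen counts of OT-II cells decide.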